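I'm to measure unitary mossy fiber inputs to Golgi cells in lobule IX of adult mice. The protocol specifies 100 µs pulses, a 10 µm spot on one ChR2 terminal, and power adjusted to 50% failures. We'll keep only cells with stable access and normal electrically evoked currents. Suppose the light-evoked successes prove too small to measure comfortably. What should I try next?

I could blame unhealthy slices, but normal electrical responses would argue against that.

What bothers me is using the weakest effective stimulus right where the response is produced. That assumes anything crossing threshold gives its whole output, when something eased across may give only part.

My dim pulse would probably depolarize the terminal slowly, admitting enough calcium for about one vesicle. That can mean late, jittery events at roughly 40% of unitary amplitude. More averaging would just give me a precise underestimate. Other labs' experience is mixed, so I need to check, starting by comparing the successes with miniature currents.

Then I'll keep the spot small and raise the energy in steps, taking 80–100 trials each and searching at least 10 ms after the pulse. I'll plot amplitude of successes, failures, latency and jitter. Growth just above threshold won't by itself mean a second fiber, though a jump after the plateau would worry me. I'll measure at the lowest energy where amplitude and failures are both steady and latency is near 1–2 ms, once 2 µm steps of the spot confirm that the response vanishes within about one diameter.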